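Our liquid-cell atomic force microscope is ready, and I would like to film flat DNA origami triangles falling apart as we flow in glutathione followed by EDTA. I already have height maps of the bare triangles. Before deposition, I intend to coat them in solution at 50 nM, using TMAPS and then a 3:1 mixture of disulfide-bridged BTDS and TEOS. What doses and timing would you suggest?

Leave out the TEOS, or you may film triangles that never fall apart. It probably condenses ahead of bulky BTDS, so a small share can create a shell that survives reduction. BTDS alone needs more material and time. Calculate moles of nucleobases as origami concentration × volume × bases per triangle. Add six times that amount of TMAPS, then 125 times that amount of undiluted BTDS, and rotate for four days. The warning comes from limited work on crystals, and other labs' findings vary, so first compare reduced and unreduced triangles in magnesium-free EDTA buffer.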